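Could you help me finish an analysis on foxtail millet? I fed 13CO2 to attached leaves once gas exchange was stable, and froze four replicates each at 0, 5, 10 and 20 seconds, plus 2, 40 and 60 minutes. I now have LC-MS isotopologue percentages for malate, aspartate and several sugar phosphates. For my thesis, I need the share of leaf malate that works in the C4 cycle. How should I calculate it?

Most people would first take the labelled percentage at the plateau. Treat that as a ceiling, because malate outside photosynthesis can also label within an hour.

Instead, plot unlabelled malate (%) against unlabelled aspartate (%), one point per leaf, for 0–20 seconds only. Fit a straight line and subtract its intercept from 100. That estimates your active percentage, provided aspartate is nearly all active and labels in step with photosynthetic malate.

Results vary between labs, and the two estimates may sometimes be close, so put them side by side for your millet.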